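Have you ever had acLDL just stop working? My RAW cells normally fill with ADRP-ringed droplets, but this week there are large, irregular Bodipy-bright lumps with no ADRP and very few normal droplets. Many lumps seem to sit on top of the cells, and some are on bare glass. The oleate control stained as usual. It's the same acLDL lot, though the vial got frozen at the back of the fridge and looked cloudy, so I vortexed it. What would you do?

Your acLDL has almost certainly aggregated. Freezing damages LDL, and vortexing clumps it further. Lumps on bare glass point to the reagent, and the normal oleate control clears your cells and staining. Any aggregates that were engulfed probably sit in phagolysosomes, which also stain with Bodipy but lack ADRP.

I'd discard the vial and repeat:

- Use a vial that has never frozen, ideally from the same lot. It should be clear or faintly opalescent.
- Mix by gentle inversion and load at your usual dose, typically 50 µg/mL for 24 hours.
- Include oleate, untreated cells and a cell-free coverslip with acLDL medium. If you want confirmation, keep a little old stock for a second cell-free coverslip, where only it should leave bright lumps.

If you can't wait for a replacement, spin the old stock at about 10,000 g for 10 minutes at 4°C, pass the supernatant through a low-binding 0.45 µm filter and remeasure protein. Expect heavy losses, and use it only for pilot work. Cholesterol complexed with methyl-β-cyclodextrin is another stopgap if you just need droplets, though it bypasses scavenger receptors.

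Leave this week's images out of your analysis, since the lumps will be counted as stored lipid. Keep the new vial at 4°C on a middle shelf, well away from the back wall.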